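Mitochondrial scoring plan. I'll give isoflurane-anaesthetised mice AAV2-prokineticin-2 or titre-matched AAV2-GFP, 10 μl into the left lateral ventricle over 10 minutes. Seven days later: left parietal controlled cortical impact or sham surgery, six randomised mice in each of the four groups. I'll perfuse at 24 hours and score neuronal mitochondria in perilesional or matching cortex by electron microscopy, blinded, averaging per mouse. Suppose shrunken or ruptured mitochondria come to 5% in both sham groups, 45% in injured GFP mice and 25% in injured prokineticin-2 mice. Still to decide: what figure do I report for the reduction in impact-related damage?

Could the ventricular injection itself damage mitochondria? Ten microlitres is a large volume for a mouse, but all four groups receive it at matched titre, eight days before perfusion. Both sham groups sit at 5%, so any injection damage is small, the same for both vectors and included in the baseline.

Subtracting that baseline, impact adds 40 percentage points with GFP (45 − 5) and 20 with prokineticin-2 (25 − 5). Comparing the raw values would give 44%, but that includes damage unrelated to impact. The confidence interval should come from the per-mouse values, with six per group.

I'll report a 50% reduction in impact-related mitochondrial damage, or 20 percentage points.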